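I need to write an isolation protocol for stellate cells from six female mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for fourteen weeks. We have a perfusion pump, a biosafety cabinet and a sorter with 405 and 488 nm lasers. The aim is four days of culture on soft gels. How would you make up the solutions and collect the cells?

Begin with the fact that you'll be growing cells from a damaged organ downstream of the intestine. A cabinet protects a sample from the room, but microbes that entered the tissue during life pass through the isolation with it and multiply once incubated.

That is probably why CDAHFD livers can give contaminated cultures on every attempt, even with technique that suffices for chow mice. A standard recipe could leave you nothing to measure on day four.

Make the initial EGTA perfusion without antibiotics. To everything afterwards, including gradient and sorting buffers, add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Digest with 375 U/mL collagenase I and 2 U/mL dispase, spin off the fat, and wash in PBS before Nycodenz. Sterility isn't assured, so retain antibiotics on the gels and watch the first preparation daily beside chow and buffer-only controls.

For collection, you need to know that fibrosis here doesn't simply mean droplet loss. Alongside blue-only quiescent cells are large, easily damaged ones whose plentiful droplets also glow green at 488 nm excitation. Gate these against chow and sort through a 100 µm nozzle at 25 psi. They appear to be stellate cells, but co-stain for desmin, CD45 and F4/80 before calling them pure.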